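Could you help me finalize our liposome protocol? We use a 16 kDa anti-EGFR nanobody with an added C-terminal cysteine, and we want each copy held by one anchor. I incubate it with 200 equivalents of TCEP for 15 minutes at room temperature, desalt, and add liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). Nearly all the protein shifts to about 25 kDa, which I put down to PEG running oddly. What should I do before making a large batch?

Every PEG-lipid on your nanobody adds about 3 kDa and needs a thiol of its own. Your shift therefore suggests (25 − 16) / 3 = 3 anchors. One would give about 19 kDa, two about 22, and a protein dimer about 32. Your TCEP step has probably opened the internal disulfide despite its burial, and the abundant maleimide has captured both extra thiols. Test that before blaming PEG.

1. Split the protein three ways, keeping 200 equivalents of TCEP. Give one portion 5 minutes at room temperature, one 15 minutes on ice, and one your present treatment as the harsh reference. Spin-desalt each the moment its time is up.

2. Make your main candidate liposomes with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Include 2% and 8% maleimide versions, holding total PEG at 8%. Expect the lowest to cost you perhaps half the protein or more.

3. Combine each portion with each formulation at the loading you plan to use. Anywhere from 12 to 500 maleimides per nanobody is workable, though efficiency drops toward 12. Incubate at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then quench with 100-fold cysteine over maleimide.

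4. Run SDS-PAGE alongside free nanobody before dialysis, while the uncoupled protein is still there to measure.

5. For every lane, calculate conjugated / (conjugated + free) and the fraction of conjugate near 19 kDa. Scale up a condition that scores well on both. If gentler treatment trades the 25 kDa band for the lighter product, that supports over-reduction. If free protein builds up, you have cut reduction or maleimide too far.

6. Confirm binding with EGFR-positive and EGFR-negative cells, and compete it with free nanobody.

The evidence behind these settings is narrow, so let your own gel decide. Your existing batch may still bind, but it probably misses your one-anchor goal. Use mass spectrometry if you need to report the count.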